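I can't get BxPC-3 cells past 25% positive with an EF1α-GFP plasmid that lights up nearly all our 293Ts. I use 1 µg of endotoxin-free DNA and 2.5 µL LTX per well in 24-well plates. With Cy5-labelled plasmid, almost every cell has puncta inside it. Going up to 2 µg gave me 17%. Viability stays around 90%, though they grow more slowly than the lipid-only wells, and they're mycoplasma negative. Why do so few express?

You may well be using too much DNA. Excess plasmid can trigger cGAS-STING signalling, which 293Ts largely lack, and suppress expression. Slower growth than with lipid alone and fewer positives at 2 µg both fit, though doubling the DNA may just have made poorer complexes.

Nuclear entry may also be limiting. Cy5 puncta usually represent DNA held in endosomes, and what escapes relies largely on mitosis to reach the nucleus. BxPC-3 cells divide much more slowly than 293Ts and grow in tight islands.

Next, try 1, 0.5, 0.25, 0.1 and 0.05 µg DNA, with PLUS reagent, on well-dispersed cells at about 50% confluence. Keep LTX at 2.5 µL and don't top up with empty vector, which is also foreign DNA. The optimum could be tenfold below your dose, though that's uncertain for BxPC-3. Check percent positive, brightness and viable count at 24 and 48 hours, and take the lowest dose on the plateau.

Include GFP mRNA in a parallel well. If most cells express it, that points to nuclear entry or DNA sensing, whereas poor expression suggests endosomal trapping. To test sensing, measure IFNL1 by qPCR across doses against lipid-only wells, since downstream genes like IFIT1 or ISG15 can stay induced at low doses. If sensing persists and expression stays poor, try a TBK1 inhibitor such as BX795 at about 1 µM, provided it won't confound your experiment.

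If that plate doesn't help, switch to nucleofection, which bypasses endosomes, or lentivirus for stable expression. For a short experiment, mRNA or sorting your existing 25% may be all you need.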